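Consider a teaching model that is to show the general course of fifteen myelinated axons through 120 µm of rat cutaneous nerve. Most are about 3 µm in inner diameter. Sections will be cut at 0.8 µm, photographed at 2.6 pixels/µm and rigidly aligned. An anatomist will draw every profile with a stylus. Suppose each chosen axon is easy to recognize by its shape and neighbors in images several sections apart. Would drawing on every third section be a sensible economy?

It would. The labor of manual outlining is roughly the number of axons multiplied by the number of images and the time per outline. Here the full series contains 120/0.8 = 150 sections and calls for 2,250 outlines. Every third section gives 50 images and 750 outlines.

The same economy backfires when small axons in such images are followed by a region-growing program that carries a seed from one image to the next. Each wider step then fails so much more often that the operator makes more corrections overall, despite having fewer images.

In this project, however, a person draws each profile and can recognize it across the gap. Nothing is propagated, so there are no propagation stops to multiply. Omitted sections remove drawing work, and the fine detail they contain is unnecessary for a model of the fibers' general course.

The anatomist should number the fifteen axons on the first image, keep the preceding drawing in view while labeling the next, and outline every third section, placing the contours 2.4 µm apart.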